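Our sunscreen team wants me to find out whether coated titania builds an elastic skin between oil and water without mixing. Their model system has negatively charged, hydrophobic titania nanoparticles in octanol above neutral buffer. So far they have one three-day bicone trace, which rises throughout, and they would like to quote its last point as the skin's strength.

Titania is dense and starts overhead. As octanol absorbs water, the particles may clump and settle, mimicking a strengthening skin even if the interface repels them. Presaturation could simply hasten that. The evidence is indirect and concerns silica, so I must check titania myself.

I'll follow cloudiness and particle loss for three days in dry, damp, saturated and buffer-contacting octanol, copying our cell's material and oil depth. Pendant drops with and without particles will test adsorption separately. If water drives settling, I'll start dry and use only readings taken before appreciable deposition.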